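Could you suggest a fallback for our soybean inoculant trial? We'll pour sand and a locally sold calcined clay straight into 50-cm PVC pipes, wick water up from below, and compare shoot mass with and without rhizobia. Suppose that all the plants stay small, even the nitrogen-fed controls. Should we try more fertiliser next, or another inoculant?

I'd first examine what all the treatments have in common. When even positive controls do badly, shared materials are suspect, including any part omitted because it seemed only a convenience.

Your pipes lack the sleeves normally used for root extraction, and soybean grown this way without them ends up stunted and shallow-rooted. Nobody knows why. You could discard a useful inoculant because the plants had little capacity to respond. Your clay is a second unknown, as some products wick nicely yet leave plants spotted with dead tissue or kill them early.

Make the fallback your starting design. Put polyethylene tubing in every rooting pipe, border pots too, with the lower end open so the mix meets the mesh. Grow nitrogen-fed soybean to maturity in lined pipes with that particular clay, and change products if necrosis or early death appears. Start the inoculant comparison once those plants finish healthy.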